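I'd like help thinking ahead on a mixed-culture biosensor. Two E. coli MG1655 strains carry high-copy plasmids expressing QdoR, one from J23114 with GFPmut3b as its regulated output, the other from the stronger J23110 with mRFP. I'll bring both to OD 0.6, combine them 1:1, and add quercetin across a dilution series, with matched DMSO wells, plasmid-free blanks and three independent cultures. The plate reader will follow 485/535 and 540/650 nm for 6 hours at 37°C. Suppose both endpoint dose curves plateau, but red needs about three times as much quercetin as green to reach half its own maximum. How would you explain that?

Both strains share one well, so they meet the same quercetin, DMSO and declining oxygen. A red cell, however, makes more QdoR. As quercetin enters and inactivates repressor, that cell retains enough active QdoR to cover its operators at doses that already release those of its green neighbour.

The reporters could conceivably contribute, since mRFP is dimmer and matures more slowly than GFPmut3b. Brightness cancels when each curve is scaled to its own maximum. Maturation takes roughly tens of minutes to an hour, and even if low oxygen prolongs it, it hides a broadly similar fraction of protein at each dose. A threefold shift would require strongly dose-dependent maturation, which is unlikely over six hours. Cells will also approach stationary phase and some quercetin will oxidise, but both strains share that history, which mainly affects amplitude and the absolute midpoints.

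The likeliest explanation is therefore that stronger QdoR expression from J23110 raises the induction threshold, because a larger fraction of the repressor must be inactivated before transcription resumes. The shift need not mean exactly three times as much QdoR, and it implies no change in the protein's affinity for quercetin.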